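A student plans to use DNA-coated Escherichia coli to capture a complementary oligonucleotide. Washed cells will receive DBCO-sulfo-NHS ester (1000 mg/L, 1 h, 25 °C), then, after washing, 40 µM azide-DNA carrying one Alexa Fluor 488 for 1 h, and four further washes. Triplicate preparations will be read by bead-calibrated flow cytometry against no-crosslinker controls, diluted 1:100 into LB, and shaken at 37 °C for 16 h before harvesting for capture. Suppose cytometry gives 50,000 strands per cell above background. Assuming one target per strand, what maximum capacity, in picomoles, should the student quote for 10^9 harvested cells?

The obvious calculation is 50,000 × 10^9 = 5 × 10^13 strands, or about 83 pmol. However, that loading was measured before growth. The cells cannot make more attached DNA, so the original strands are shared among their descendants. Regrowing from a 1:100 dilution to about the starting density means six or seven doublings, leaving roughly 500 strands per cell, and shedding or nuclease attack would reduce this further.

The diluted figure holds: the student should quote roughly 0.8 pmol at most, assuming hundredfold growth, or more exactly 83 pmol divided by the measured increase in cell number. To approach 83 pmol, the cells must be labelled after growth and used promptly.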